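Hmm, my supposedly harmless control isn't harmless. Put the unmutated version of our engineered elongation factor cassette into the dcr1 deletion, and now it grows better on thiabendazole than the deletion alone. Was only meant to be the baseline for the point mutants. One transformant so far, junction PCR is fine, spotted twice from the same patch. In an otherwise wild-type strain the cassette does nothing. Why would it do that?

The cassette may be a mildly defective allele, but with one transformant I wouldn't yet trust that it is responsible. Spotting the same patch twice only shows that this isolate is resistant. I'd consider these causes:

- The cassette weakens the factor. A tag, replaced 3' UTR, nearby marker or shortened repeat region can be invisible in wild type. Some elongation defects, such as loss of Tfs1, partly restore pericentric heterochromatin without RNAi, which would reduce thiabendazole sensitivity. If your factor is Spt5, count its C-terminal repeats, since an array well short of the native 18 can do this too, even with its phosphosites intact. The fix is to rebuild with native sequence and UTRs, ideally without a marker.
- The transformant carries an unrelated suppressor or chromosome change, which junction PCR wouldn't detect. Backcrossing or fresh transformants would fix that.
- The patch is mixed or isn't really dcr1 deleted. Streak for single colonies, and check by PCR that the dcr1 coding sequence is absent.

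Do that PCR first and sequence the whole cassette. Then cross your clean cassette strain to the original dcr1 deletion, and compare four to six double segregants with their deletion-only siblings. Spot fivefold dilutions of log-phase cultures on 0, 10, 15 and 20 µg/ml thiabendazole for three to five days, including wild type and your current isolate. Use one fresh batch of plates, since potency varies.

If all the new doubles grow better, it's the cassette. If none do, discard the original isolate and carry on with a new one. If they vary, suspect a segregating modifier or epigenetic variation, and test independent transformants.

For a real cassette effect, measure dg/dh transcripts and H3K9me2. Lower transcripts and restored methylation would indicate recovered heterochromatin, while no change would suggest another route to drug tolerance. Marker-only and tag-only strains will help identify the responsible feature.

Meanwhile, compare the point mutants with both the cassette control and the native allele, since any phenotype could depend on the engineering. If the design includes fewer repeats than the native gene, restore those first, in the point mutants too, because shortening is an extra mutation that can change their genetic interactions.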